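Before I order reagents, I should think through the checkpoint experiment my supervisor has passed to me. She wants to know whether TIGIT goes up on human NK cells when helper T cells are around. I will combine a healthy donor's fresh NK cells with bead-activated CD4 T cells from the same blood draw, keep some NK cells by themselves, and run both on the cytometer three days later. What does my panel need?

A fraction of NK cells take up CD3 from activated CD4 T cells during contact, and many turn dimly CD4-positive. If I gated CD3−CD56+, I would throw real NK cells out of my TIGIT measurement.

So I need a channel for CFSE. I'll stain the NK cells at 5 µM for 10 minutes at room temperature and wash them before combining anything. CD3 stays in the panel, but neither it nor CD4 will exclude cells. In both conditions, I'll read TIGIT on live, CFSE-positive singlets, drawing the gate wide enough for divided cells.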